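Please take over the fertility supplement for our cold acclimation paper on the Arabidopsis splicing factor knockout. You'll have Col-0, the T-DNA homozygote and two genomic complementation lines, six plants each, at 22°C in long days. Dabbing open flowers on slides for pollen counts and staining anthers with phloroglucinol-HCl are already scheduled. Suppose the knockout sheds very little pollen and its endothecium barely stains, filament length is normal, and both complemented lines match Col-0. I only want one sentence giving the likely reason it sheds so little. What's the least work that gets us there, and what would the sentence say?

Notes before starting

The tempting sentence is that the endothecium fails to lignify, so the anthers don't open. Mechanically that is sound, since the thickened bands make the drying wall bend back and release the grains. I need to see whether the two scheduled assays get me that far.

Short stamens are excluded by the normal filaments. A second insertion or a T-DNA rearrangement could spoil fertility, but two complemented lines matching Col-0 tie the phenotype to this gene, and six plants each is plenty for a large difference. Young anthers stain poorly in any genotype, though taking them from open flowers like those being dabbed, with Col-0 alongside, removes that worry.

What remains is that dabbing counts only the pollen that comes out. A closed anther full of grains and an anther with almost none inside both leave a nearly blank slide. A splicing factor could easily affect the tapetum or microspores as well as the wall, and an anther that fails early might both lose its pollen and never lignify. Weak staining would then accompany the low count without explaining it. Complementation would rescue either defect, so nothing I've been given separates them.

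Fortunately the anthers will already be under the microscope. While mounting them for phloroglucinol, I'll note whether they have opened, then photograph the stain and press the coverslip to see whether the knockout holds plenty of plump grains. A few flowers per plant adds minutes. Sections, germination assays and transcript work are more than one sentence needs.

I'll do the scheduled work with that one extra look. Retained pollen seems the more probable outcome, and if I see it, I'll write: "The knockout's reduced pollen shedding likely reflects impaired anther dehiscence caused by deficient lignified thickening of the endothecium, as pollen remained inside unopened anthers." If they are nearly empty or the grains have collapsed, the sentence will instead attribute the low shedding to defective pollen development, with reduced endothecial lignification reported alongside it.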